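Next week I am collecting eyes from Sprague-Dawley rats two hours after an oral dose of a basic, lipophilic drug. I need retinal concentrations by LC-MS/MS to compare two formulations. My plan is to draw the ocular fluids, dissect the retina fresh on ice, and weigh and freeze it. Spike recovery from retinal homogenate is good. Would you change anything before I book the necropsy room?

Dissect the retinas fresh and promptly, as you planned, keeping the interval from dose to collection the same for both formulations.

Fresh dissection becomes misleading when a drug accumulates in the melanin of the RPE-choroid. If that layer holds a hundred times the retinal concentration, 1% carryover doubles the result, and brief formalin fixation is worthwhile for a cleaner separation. Sprague-Dawley rats are albino, so there is no such melanin reservoir, however readily your drug might bind it. Fixing would add work and could lower your measured concentrations.

Immediately after euthanasia, take aqueous and vitreous with the eye in place, and freeze them. Enucleate, cut around the limbus, and remove the anterior tissues, lens and remaining vitreous. Free the retina, blot it consistently, weigh it and freeze it. Alternate between formulation groups during the session, and assay with an internal standard against matrix-matched calibrators. If you measure both eyes, average them so that each rat contributes one value, and then compare the groups as usual.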